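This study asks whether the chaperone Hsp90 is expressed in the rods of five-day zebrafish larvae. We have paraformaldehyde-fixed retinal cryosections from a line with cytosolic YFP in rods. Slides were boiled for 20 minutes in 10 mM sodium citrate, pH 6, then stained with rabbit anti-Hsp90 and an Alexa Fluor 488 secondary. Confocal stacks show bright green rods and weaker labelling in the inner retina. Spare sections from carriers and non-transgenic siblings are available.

We will first restain Hsp90 with a far-red secondary, reserving the green channel for YFP as a rod marker. Although boiling citrate can quench GFP in fixed retina, YFP can stay bright and is detected alongside Alexa Fluor 488. The reporter could therefore supply all of the present rod signal. Lithium borohydride bleaching is no dependable remedy, since YFP can withstand that too.

The evidence for survival is qualitative and laboratories differ, so we will check our own line. Unstained carrier sections will be imaged before and after the same boil, at the staining exposure, with a boiled non-transgenic sibling defining autofluorescence. Green will be released for antibodies only if carriers fall to that background.

Rods will be scored positive only if labelling appears in far-red or in non-transgenic tissue, and vanishes when the primary is omitted. No-primary controls will include carriers, because siblings cannot reveal residual YFP. Until then, rod expression will be recorded as undetermined. Labelling in YFP-negative inner retinal cells may be real, subject to antibody validation.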